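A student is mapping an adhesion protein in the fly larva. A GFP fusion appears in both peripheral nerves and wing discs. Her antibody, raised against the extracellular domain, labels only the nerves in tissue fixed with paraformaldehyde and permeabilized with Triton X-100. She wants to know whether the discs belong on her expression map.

Try applying the antibody to living discs before excluding them. The reason follows from how a stain forms:

Specific signal ∝ protein present × fraction recognizable after processing.

That fraction can differ between tissues. Bright nerves establish that both factors are above zero in nerves, but leave both unknown in discs. The reporter suggests that discs contain protein, which puts recognition in doubt. If fixation interferes with recognition, binding must happen earlier.

Therefore, incubate unfixed tissue with primary for 15 minutes at room temperature, trying 1:100 in saline without detergent. Rinse in PBS three times for 3 minutes, fix for 18 minutes in 4% paraformaldehyde, then block and add secondary.

This order reveals larval epidermal Basigin, which fixing first can hide even as neurons stain. The support is qualitative and limited to one rat antibody, which also reportedly requires Tween-20 instead of Triton. For the discs, test both orders with both detergents, including no-primary samples and holding imaging settings constant. Check the pattern against the reporter, since live labeling can cluster proteins and misses internal pools.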